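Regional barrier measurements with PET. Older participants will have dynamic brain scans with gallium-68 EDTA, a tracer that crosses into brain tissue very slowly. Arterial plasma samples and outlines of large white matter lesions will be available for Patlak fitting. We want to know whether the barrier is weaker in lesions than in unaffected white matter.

Ranking slopes is customary, but each combines permeability with vessel surface.

1. Check which way slope and plasma volume (vp) move. In MRI of older brains they often climb together, though labs disagree and PET may differ.
2. Match regions for depth, since location can affect both.
3. Run one repeated-measures model with and without vp as a covariate, to expose dependence on adjustment.
4. Present vp and both contrasts. Volume cannot stand in for surface, so neither establishes barrier weakness. State your finding as tracer leakage per tissue volume.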